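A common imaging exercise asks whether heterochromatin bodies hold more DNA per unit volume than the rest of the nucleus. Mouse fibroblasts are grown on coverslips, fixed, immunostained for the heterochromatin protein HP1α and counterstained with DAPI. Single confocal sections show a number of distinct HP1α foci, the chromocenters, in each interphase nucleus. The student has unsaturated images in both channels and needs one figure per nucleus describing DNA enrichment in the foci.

Before treating dye brightness as a guide to DNA, consider which compartment is being measured. In developing Tetrahymena macronuclei, Pdd1p-positive heterochromatin bodies are dim with DAPI yet stain intensely with an anti-DNA antibody. They probably concentrate DNA, and they must be assessed with the antibody, supported by in situ hybridization.

The specimen here is mouse. Its chromocenters are well established as compact, DAPI-bright structures that do not show this reversal, so the existing images will serve.

1. Outline the chromocenters in the HP1α channel and transfer the outlines to the DAPI image.
2. Select nucleoplasm in the same section, avoiding nucleoli and other foci.
3. Measure background in an area without cells.
4. Calculate R = (mean chromocenter intensity − background) / (mean nucleoplasm intensity − background).
5. Average the ratios within each nucleus.

Expect R to exceed 1, and read this in the usual way as enrichment. Describe the value as relative DAPI staining, since fluorescence also depends on base composition and does not give an absolute DNA concentration.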